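Does spinning blood harder always give cleaner plasma? For the lipid sphingosine 1-phosphate, it doesn't. Moderate centrifugation clears out the platelets that exaggerate its level, but prolonged, powerful spins raise the level slightly again, possibly because packed red cells shed their stores. A helpful operation can have a turning point.

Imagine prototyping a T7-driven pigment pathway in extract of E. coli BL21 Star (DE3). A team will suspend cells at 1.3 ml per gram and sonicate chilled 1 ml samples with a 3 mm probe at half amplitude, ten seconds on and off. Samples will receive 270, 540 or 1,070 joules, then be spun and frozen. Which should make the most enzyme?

Betting on the largest number assumes that force has no downside, when its side effects often catch up. The sonicator is this team's centrifuge, and harsh lysis may release interfering debris, though nobody has established that. Expect the middle dose to win, disappointing anyone who backed the highest.

The extract, however, gets a second chance. After about 1,070 joules per millilitre, warming the clarified liquid to 37°C for an hour and spinning again restores some activity, even for T7 expression. After 540, this "run-off" is unnecessary. The team should therefore choose dose and finish together: preferably 540 with immediate freezing, or else 1,070 with run-off.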